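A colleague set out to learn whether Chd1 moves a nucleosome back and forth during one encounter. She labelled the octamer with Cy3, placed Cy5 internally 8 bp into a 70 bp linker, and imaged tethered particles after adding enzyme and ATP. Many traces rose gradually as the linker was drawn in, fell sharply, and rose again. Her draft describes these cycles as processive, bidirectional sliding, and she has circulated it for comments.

The conclusion is premature for two reasons. Cy5 has to enter the tightly wrapped core, where it may hinder movement and cause the DNA to slip back. In addition, binding without ATP can produce roughly half the rise, with resets just as frequent. Neither a slow climb nor a reset demonstrates motor activity.

The most valuable addition is a native-gel sliding assay. She should run the exact imaging construct alongside unlabelled and exit-labelled nucleosomes, with identical linkers and reaction conditions. For each, she should note the product positions and calculate fraction shifted = product intensity / total nucleosome intensity.

Next, she needs recordings of nucleosomes alone, with Chd1, with Chd1 and a non-hydrolysable ATP analogue, and with Chd1 and ATP. After removing blinking and bleaching, she should compare peak heights and reset frequencies within one octamer labelling class. Only what exceeds the controls belongs to hydrolysis.

The falls also deserve inspection. Sudden, repeated returns to the starting value favour slippage over travel beyond Cy3.

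If her construct slides poorly, the draft should say that DNA is drawn inward and that resets may be abortive attempts caused by the dye. The claims of processivity and bidirectionality should go. Until the controls exist, she should state both the label and binding caveats.

Productive steps are better measured with an exit-side dye, which moves away from the core. The entry linker must stay long, because a very short one may allow only binding-sized changes. She could also change the dye or its attachment and see whether sliding and resets change together. Simply moving it outward is inconclusive, as obstruction and continued translocation both predict a similar, later peak.

Support for obstruction is narrow, a steric cause is unproven, and laboratories differ, so she must test her own substrate. If it slides normally and resets require ATP, reversal or passage beyond Cy3 remains reasonable.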